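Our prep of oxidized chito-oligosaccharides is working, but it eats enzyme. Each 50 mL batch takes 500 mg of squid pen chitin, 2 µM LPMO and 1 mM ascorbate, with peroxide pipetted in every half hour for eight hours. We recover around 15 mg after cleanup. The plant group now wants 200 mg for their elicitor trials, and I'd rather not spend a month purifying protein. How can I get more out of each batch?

I'd replace the pipetting with a slow, continuous peroxide feed, keep the ascorbate topped up and run for longer. Assuming products of around 1 kDa, you're recovering only about 150 molecules per enzyme, and a well-protected LPMO can manage thousands of turnovers. The likeliest limit is inactivation, because each peroxide spike damages reduced enzyme that isn't bound to chitin.

For the next 50 mL batch, use 1 g of finely milled chitin, ideally below 100 µm, since more surface protects more enzyme. Drop to 1 µM LPMO, let it bind for 30 minutes, then add 1 mM ascorbate. At your usual pH and temperature, feed 50 mM peroxide by syringe pump at 0.1 mL per hour into the well-stirred slurry. That supplies 100 µM per hour, or 120 µmol over 24 hours. If half ends up as recovered product, you'd have about 60 mg, though that needs a trial. Without a pump, give smaller doses every ten minutes.

Follow product formation every few hours and check peroxide with test strips, spiking one sample to confirm that ascorbate isn't masking it. Peroxide should stay near zero. If it accumulates or production slows, pause the feed and test aliquots with fresh ascorbate, enzyme or chitin. Recovery with ascorbate means you should add about 0.5 mM every few hours. If only enzyme helps, halve the feed, and if chitin helps, load more solid. If the enzyme still dies early and you're using phosphate, compare a small batch in MOPS or Bis-Tris at the same pH, since phosphate can hasten inactivation of some LPMOs, though yours may be unaffected.

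Before scaling up, compare product levels before and after cleanup, since longer oligomers dissolve poorly and can stick to carbon columns. Wash the leftover chitin with warm water and pool the washes. Reuse that solid too, as nearly all your substrate remains.

If yield still falls short, a brief, low-dose endochitinase treatment will release oxidized ends left on the solid. It also gives shorter and unoxidized oligomers, so agree that with the plant group first. Pool all batches for their trials, and give them a no-enzyme preparation taken through the same cleanup.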